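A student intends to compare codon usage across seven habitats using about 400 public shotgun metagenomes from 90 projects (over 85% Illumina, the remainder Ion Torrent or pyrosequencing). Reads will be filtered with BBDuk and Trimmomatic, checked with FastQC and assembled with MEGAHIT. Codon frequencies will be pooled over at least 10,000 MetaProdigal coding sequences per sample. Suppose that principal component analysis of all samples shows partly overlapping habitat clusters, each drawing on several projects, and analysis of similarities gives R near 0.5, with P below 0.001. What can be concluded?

A DNA fragment in this study passes through storage, extraction, library preparation and sequencing before its codons are counted. Its sequence survives the waits essentially intact, but its chance of being represented varies: a tough cell may never release it, and amplification may disfavour extreme GC content. These biases are shared within projects, so 400 samples are not 400 independent observations, and the P value is probably optimistic. However, each cluster draws on several projects, so handling would have to track habitat repeatedly across laboratories to create the pattern. Some contribution is likely, but a wholly technical origin is not.

In the sequencer, the fragment may acquire an Illumina substitution or, on Ion Torrent and pyrosequencing instruments, a homopolymer insertion or deletion. Substitutions at roughly 0.1–1%, reduced further by trimming and assembly consensus, barely alter frequencies pooled over millions of codons. Frameshifts can truncate genes or cause short stretches to be misread, but most counted codons remain in frame. The affected platforms also supply under 15% of samples, so even concentrated in one habitat they could hardly generate R near 0.5 across seven. An Illumina-only rerun should look much the same.

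The student can conclude that codon usage in assembled community genes differs among habitats, with moderate separation and real overlap. Permuting at project level would give a more defensible P value. The result does not show that every pair of habitats differs or that habitat selects particular codons, since GC content, taxonomic composition and amino acid usage can all produce the association.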